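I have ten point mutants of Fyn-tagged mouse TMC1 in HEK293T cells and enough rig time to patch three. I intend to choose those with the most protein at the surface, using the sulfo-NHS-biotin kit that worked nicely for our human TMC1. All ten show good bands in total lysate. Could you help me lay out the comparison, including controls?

Rank these by confocal imaging. Fyn-tagged mouse TMC1 biotinylates weakly even when it reaches the surface, so your success with the human protein does not transfer. Inaccessible extracellular lysines are the likely, though untested, cause. A mutation could therefore brighten a band without improving delivery, and leakage controls would look normal.

1. Fuse mCherry to each C terminus and coexpress EGFP-CAAX. Include the Fyn-tagged parent and an ER-retained version.
2. Choose cells with clear edges blind, holding acquisition and threshold rules constant.
3. For each cell, sum EGFP intensity where both channels exceed threshold, and divide by all above-threshold EGFP intensity. Expect this Manders coefficient to be around 0.5 with the lipid tag and near zero without it.
4. Rank means across independent transfections, using the controls' spread to set cell numbers. Fine ranking is unvalidated, so differences within replicate variation are ties.
5. Confirm the leaders by blotting isolated plasma membranes, normalized to Na/K-ATPase. Include the retained control and an ER marker to judge contamination.

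Patch the mutants both methods support, however faintly they biotinylate. Overlap cannot prove insertion, and more surface protein need not mean more current.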